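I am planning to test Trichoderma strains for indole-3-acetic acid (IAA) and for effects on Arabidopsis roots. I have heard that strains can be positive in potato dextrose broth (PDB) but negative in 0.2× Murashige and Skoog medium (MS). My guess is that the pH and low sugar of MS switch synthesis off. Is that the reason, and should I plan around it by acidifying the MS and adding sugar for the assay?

The effect is real. Certain strains, among them representatives of T. virens and T. atroviride, yield IAA in PDB with tryptophan and none detectable in liquid 0.2× MS even with tryptophan. They stimulate lateral roots on the agar form nonetheless. The medium causes the difference in detection, but nobody can yet assure you that pH or sugar acts on synthesis. The fungus might just grow less. To explore that, vary each factor separately and weigh the dried mycelium.

Your main assay should not depend on that guess, and an altered MS would no longer represent your plates. Grow every strain in your exact plant medium beside PDB, with and without 10 mM tryptophan, since some strains do give an IAA-position spot in supplemented MS. Judge chromatography spots by position, colour and tryptophan dependence. Test extracts on DR5::GUS seedlings with solvent and IAA controls, and confirm recovery of IAA spiked into MS.

Keep your MS recipe unchanged, make no root claims from PDB positives, and reserve co-culture plates for mass spectrometry before ruling IAA in or out.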